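# Check the Coulomb term before simulating salt effects with HPS plus cation–π

When simulating salt-dependent phase separation with the hydrophobicity scale (HPS) model, one expects electrostatics to matter for a protein whose condensates dissolve in salt. Real FUS condensates dissolve above about 125 mM KCl and form again above 1.5 M. Yet for full-length FUS in HPS with added cation–π attraction, deleting the Coulomb term leaves the critical temperature (Tc) statistically unchanged. Doubling it also does little.

The model may underweight electrostatics, but that isn't established, and the real salt response could instead come from effects it omits, such as ion binding or screening of cation–π contacts.

Keep the cation–π term. Plain HPS wrongly gives the FUS prion-like domain (residues 1–163) a higher Tc than the full protein, and adding cation–π restores the experimental order.

To make the Tc of FUS respond to electrostatics, use U = U_HPS + U_cation–π + χU_DH with χ = 4 as the low-salt reference, where U_DH is the Debye–Hückel Coulomb term. Scale only the prefactor, leaving the screening length unchanged. Expect Tc to rise by about 4%, with the full protein still above its prion-like domain. Treat this weight as empirical, and don't assume that it predicts the effects of charge mutations, phosphorylation or RNA.

At a model temperature of 400 K, just below the reference Tc, lowering χ from 4 to 2 works to mimic dissolution at intermediate salt. Setting χ = 1 with 10% stronger hydrophobic attraction, including that of the cation–π pairs, mimics recondensation at high salt. These settings don't provide a calibrated concentration scale. Melting so close to Tc also doesn't identify the mechanism, because any small loss of attraction can cause it.

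The insensitivity is known for full-length FUS at one cation–π strength and low-salt screening. Whether it extends to plain HPS, other strengths or other proteins isn't established, and neither is the accuracy of scanning the screening length at χ = 4.

Before a salt scan on another protein whose condensates dissolve in salt, compare Tc at χ = 0 and χ = 1 in replicate slab simulations. The standard weight remains the place to start when deletion clearly lowers Tc. When deletion changes nothing, start with χ = 4 as the low-salt reference.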